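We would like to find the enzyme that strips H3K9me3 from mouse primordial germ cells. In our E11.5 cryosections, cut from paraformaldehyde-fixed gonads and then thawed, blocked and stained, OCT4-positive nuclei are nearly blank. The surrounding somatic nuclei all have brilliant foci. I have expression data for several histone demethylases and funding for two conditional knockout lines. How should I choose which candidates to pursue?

Your blank nuclei come from E11.5 sections that received no further fixation, a preparation in which germ cells can falsely appear to lose H3K9me3. Bright somatic neighbours cannot exclude this, because they stain normally anyway. Before choosing knockouts, post-fix washed spare sections for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, and restain without antigen retrieval. The extra fixation preserves the signal. Confirm with nuclear spreads from fresh gonads, and pursue an erasing enzyme only if both preparations show loss. Expect a modest reduction, which may leave no erasure to explain.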